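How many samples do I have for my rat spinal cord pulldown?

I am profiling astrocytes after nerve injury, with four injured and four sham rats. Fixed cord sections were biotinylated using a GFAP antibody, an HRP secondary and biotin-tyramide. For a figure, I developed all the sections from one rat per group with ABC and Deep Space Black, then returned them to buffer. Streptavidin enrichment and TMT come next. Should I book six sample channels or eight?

Book eight. Omitting the stained rats for fear of avidin interference widens your confidence intervals by roughly 30%, and hot detergent probably strips avidin off anyway.

Sonicate each rat's tissue in 4% SDS, 1% deoxycholate and 50 mM TEAB, heat for one hour at 99 °C, and dilute to 2% SDS before capturing from equal protein inputs.

Support for this comes from mouse brain, so verify it in cord. Stained samples should resemble their groupmates in raw total signal and PCA position. Reserve a staining covariate or exclusion for consistent shifts exceeding ordinary replicate variation.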